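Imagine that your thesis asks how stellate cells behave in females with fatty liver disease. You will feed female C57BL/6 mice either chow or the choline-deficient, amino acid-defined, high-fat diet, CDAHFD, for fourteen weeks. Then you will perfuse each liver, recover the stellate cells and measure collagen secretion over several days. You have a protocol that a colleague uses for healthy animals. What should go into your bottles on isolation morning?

In males on this diet, antibiotic-free preparations consistently contain bacteria, despite sterile technique that works for chow mice. That knowledge comes from one facility. Whether the bacteria travel from the gut or enter at the bench is unsettled.

It isn't established in females, but plan for it. After plain EGTA, give every buffer 200 units of penicillin, 200 micrograms of streptomycin and 70 micrograms of gentamicin per milliliter. This reduces contamination, though you must still check daily. Unless an antibiotic-free pilot comes out entirely clean, treat both diet groups from the outset.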